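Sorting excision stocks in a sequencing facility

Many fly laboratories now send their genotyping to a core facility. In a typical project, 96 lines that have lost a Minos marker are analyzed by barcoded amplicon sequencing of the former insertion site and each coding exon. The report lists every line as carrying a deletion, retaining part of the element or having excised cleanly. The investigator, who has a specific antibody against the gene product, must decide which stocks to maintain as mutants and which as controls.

Base-level resolution does not help with sequence that was never amplified. A cleanly excised line with perfect exons may still lack protein, for instance because of a small lesion in a distant intronic regulatory element. An exon panel overlooks this just as a gel does.

Stocks should therefore be sorted by protein first. Confirm that the antibody signal disappears in a null, then stain homozygotes from every line beside positive and null controls. Measure background-subtracted intensity, S, in unsaturated images, and express each line as (S_line − S_null)/(S_control − S_null). Lines repeatedly below the range of control animals are candidates, whatever the facility reports. Confirm them by failure to complement a deficiency and by cDNA rescue. Only then sequence the complete locus, introns included, alongside the parental chromosome. A stock qualifies as a control only when its protein and phenotype are normal.

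Such alleles are thinly documented, and comparing the stains with the report is how to learn whether a collection contains any. Staining has its own blind spot in inactive proteins that retain the epitope, so lines with coding lesions should also be kept.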